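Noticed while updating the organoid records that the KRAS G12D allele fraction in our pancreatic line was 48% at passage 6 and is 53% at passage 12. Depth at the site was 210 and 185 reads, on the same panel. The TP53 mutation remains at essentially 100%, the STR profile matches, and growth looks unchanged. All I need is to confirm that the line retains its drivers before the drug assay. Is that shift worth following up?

No, that shift is ordinary sampling noise. At about 200 reads, each measurement has a 95% margin of roughly seven percentage points, so 48% and 53% both fit a stable heterozygous KRAS G12D.

With TP53 still at essentially 100%, a matching STR profile and unchanged growth, you have the confirmation you need. Record both drivers as retained at passage 12 and go ahead with the drug assay. If you haven't already, freeze a few vials now so that any repeats can start from the same verified stock.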